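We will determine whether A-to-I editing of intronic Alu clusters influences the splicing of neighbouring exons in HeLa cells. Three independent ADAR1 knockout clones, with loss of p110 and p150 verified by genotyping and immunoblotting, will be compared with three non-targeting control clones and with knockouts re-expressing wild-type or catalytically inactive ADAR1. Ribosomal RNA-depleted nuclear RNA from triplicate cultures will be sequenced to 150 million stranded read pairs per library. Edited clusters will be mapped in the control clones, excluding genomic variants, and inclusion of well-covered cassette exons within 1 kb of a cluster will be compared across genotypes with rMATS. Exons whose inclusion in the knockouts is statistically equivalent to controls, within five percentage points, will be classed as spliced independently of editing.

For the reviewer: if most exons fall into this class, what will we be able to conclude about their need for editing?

An unchanged exon shows that editing is dispensable only if the editing beside it has actually gone. The proposal verifies loss of ADAR1 protein, but maps editing only in the control clones, so that link is never tested.

Several other explanations for a null result are well covered. Both isoforms are checked, so surviving p110 is not a serious concern. Three independent clones and the rescue lines guard against clonal quirks. Deep sequencing, a coverage filter and a formal equivalence margin should keep noisy exons from being counted as unchanged.

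The remaining difficulty is ADAR2. It is nuclear, is generally expressed in HeLa cells, and acts on double-stranded regions of pre-mRNA, including those formed by paired Alu elements. I would expect ADAR1 loss to remove most Alu editing overall, but the two enzymes have overlapping targets, and ADAR2 may gain access to some duplexes once its competitor is absent. A particular cluster could therefore stay edited despite a large global fall, although results differ between labs on how much Alu editing ADAR2 sustains. If even one retained site controls a splicing element, its exon could depend on editing and still look identical in knockouts and controls. Neither rescue would reveal this, since ADAR2 remains in every line.

As written, the result would support the conclusion that most tested exons do not need ADAR1 to maintain inclusion within five percentage points in these cells. It would not by itself establish independence from editing. I am confident of that distinction, although I cannot tell how many exons it affects, and it may be a minority.

The planned nuclear libraries should already contain the necessary evidence. I recommend proceeding with one change to the analysis, which is to measure editing site by site in the knockouts, requiring enough intronic coverage to distinguish absence from poor sampling. Stable exons whose neighbouring clusters lose essentially all editing can be classed as not needing that local editing under these conditions. The rest should be called independent of ADAR1, with their need for editing unresolved.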